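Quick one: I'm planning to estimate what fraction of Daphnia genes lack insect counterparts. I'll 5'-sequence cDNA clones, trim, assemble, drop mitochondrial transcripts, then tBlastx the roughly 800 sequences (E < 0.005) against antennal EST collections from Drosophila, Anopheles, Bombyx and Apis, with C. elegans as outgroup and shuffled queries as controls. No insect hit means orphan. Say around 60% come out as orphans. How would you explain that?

Follow a Daphnia gene that does have an insect counterpart through your pipeline. It must first be expressed and cloned, so your 800 sequences favour abundant transcripts. Its read must then contain enough conserved coding sequence to match. Sequencing from the 5' end helps, but short reads or those dominated by untranslated sequence will still become false orphans. That probably affects a minority, though it could be a noticeable one.

The larger loss comes at the search. The counterpart can only be found if it was expressed in an insect antenna and happened to be sampled in that EST collection, over a region overlapping your read. Insects have roughly 10,000 to 15,000 genes, while antennal EST collections typically capture hundreds to a few thousand, often as fragments. Pooling four species helps less than you might hope, because they repeatedly sample similar housekeeping and sensory transcripts. Your ribosomal proteins should match, but many digestive enzymes, yolk proteins and developmental genes will have nothing to hit, despite being present in insect genomes.

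This is easily large enough to explain your result. As a rough illustration, if only 20% of your sequences truly lacked counterparts and the collections recovered half of the remainder, you would report 60% orphans. Shuffled queries cannot reveal this, because they test for chance hits and your problem is missed ones. The C. elegans search offers a clue, since many orphans with worm matches would point to gaps in the insect reference.

I would read the 60% as a substantially inflated figure, most likely driven by the narrow antennal reference, and would not yet invoke crustacean novelty or insect gene loss. Search the unmatched sequences against complete insect proteomes with BLASTx and genomes with tBLASTx, and report reads without a convincing coding region separately. I expect the fraction to fall considerably, but only that search will say how far, and the remainder will describe your sampled transcripts rather than all Daphnia genes.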